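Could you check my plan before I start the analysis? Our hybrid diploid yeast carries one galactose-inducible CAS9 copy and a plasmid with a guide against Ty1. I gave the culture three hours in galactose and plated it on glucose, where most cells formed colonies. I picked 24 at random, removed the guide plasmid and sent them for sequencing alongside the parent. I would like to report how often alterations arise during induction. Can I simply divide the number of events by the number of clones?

Yes, that calculation suits your experiment. It fails as a rate when cells stay on galactose for days. Nearly all of them then die, and most survivors have lost CAS9, probably through the cutting itself. They carry a few alterations acquired over an unknown time. Your induction ended after three hours and most cells lived, so you have a defined exposure without that severe selection.

Go ahead as follows.

1. Call alterations against the parent, keeping aneuploidy in its own tally.
2. Count a paired terminal deletion and duplication as one candidate rearrangement. Use long reads or chromosome gels to confirm candidates and find balanced events.
3. Check that nearly all deletion and duplication breakpoints lie in Ty1. Most breakpoints for loss of heterozygosity will lie elsewhere, which alone does not indicate off-target cutting.
4. Divide the event count by all 24 clones, including any with no events.

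Report the result as events per cell division, assuming that they arose in one division. Call it approximate, because Cas9 may persist after the move to glucose.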